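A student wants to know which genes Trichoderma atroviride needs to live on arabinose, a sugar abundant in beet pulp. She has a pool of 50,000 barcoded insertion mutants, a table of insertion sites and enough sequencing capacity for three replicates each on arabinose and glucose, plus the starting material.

Question 1. Most people would first shake the pool in arabinose broth and sequence the mycelium. Why is that risky?

Answer. Replicate scores may barely agree, with correlations near 0.1, even while known pathway mutants drop out. One unproven explanation is that hyphae never disperse and remix, so chance head starts dominate.

Question 2. What should she do instead?

Answer. She should set aside reference conidia, spread others on minimal agar with 1% sugar, and incubate for about 84 hours at 28 °C. She then sequences each replicate's well-mixed new conidia. Correlations around 0.6 are a reasonable expectation, but the evidence is slim, so she should first plot pilot replicates against each other.

Question 3. How can she distinguish arabinose defects from failure to make spores?

Answer. Generally poor sporulators also decline on matched glucose plates. She averages log2(arabinose frequency / comparison frequency) within genes, using first the inoculum and then glucose as the comparison. Both scores must lie below −1.5 and more than three standard errors below zero.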